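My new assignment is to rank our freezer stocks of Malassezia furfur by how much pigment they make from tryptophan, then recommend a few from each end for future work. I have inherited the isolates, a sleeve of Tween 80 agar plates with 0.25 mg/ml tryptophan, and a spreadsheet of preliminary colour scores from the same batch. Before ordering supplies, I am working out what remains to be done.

The bottom of that spreadsheet worries me. With 0.5 mg/ml tryptophan or less, Tween 80 agar can leave a good producer pale. Removing rival nitrogen sources is only part of the job, because strain, carbon supply and inorganic sulfur matter too. Changing the medium is therefore my priority.

First I will make peptone-free mDixon, with 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40 and 2 ml glycerol per litre. My second base will contain 15 g glucose, 1 g KH2PO4, 0.5 g KCl, 0.5 g MgSO4, 4 ml Tween 60, 1 ml Tween 20 and 4 g ox bile per litre. Plates need 20 g agar per litre, and I must leave out peptone and ammonium.

Next I will put every isolate on the mDixon at 0, 0.1, 0.25 and 0.5 mg/ml L-tryptophan, incubate at 30 °C, and photograph on days 4 and 8. Uninoculated plates will show the background from malt and bile. Since pigment is both retained and secreted, I will score colony and agar against each isolate's zero-dose plate, at a dose and time where colour has not saturated.

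Pale isolates then get about ten days on the glucose base. If one browns, I will label it medium-dependent.

To allow for growth, I will follow the shortlist in broth for a week and divide the blank-corrected OD400 of cell-free supernatant by the culture's OD600.

Finally I need LC-MS or an aryl hydrocarbon receptor reporter, with and without tryptophan, because pale cells can still make indoles. My low picks must grow comparably, stay pale on both bases and be low in that assay.

The evidence on these media is slim, and neither base is proven better. Running the inherited plates alongside will show how much the choice matters for our stocks.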